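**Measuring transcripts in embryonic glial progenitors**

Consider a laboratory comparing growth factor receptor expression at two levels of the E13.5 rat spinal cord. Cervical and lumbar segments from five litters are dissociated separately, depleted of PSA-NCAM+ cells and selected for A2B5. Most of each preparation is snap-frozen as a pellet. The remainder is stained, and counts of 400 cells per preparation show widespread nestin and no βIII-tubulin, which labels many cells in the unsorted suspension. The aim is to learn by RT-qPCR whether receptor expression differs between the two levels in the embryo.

A hasty result from A2B5+/PSA-NCAM− cells can credit glial progenitors with transcripts that belong to neurons. This happens in E15 rat dorsal telencephalon, where roughly four in five selected cells are postmitotic neurons. Repeating the sort retains them, so they are removed by about a week in defined bFGF medium on fibronectin/laminin, with two passages.

The cord preparations, however, contain no detectable βIII-tubulin+ cells, and the unsorted suspension shows that the stain works. When none of n cells is positive, the 95% upper limit is approximately 3/n, or 0.75% here. The pellets can therefore be processed in the ordinary way.

1. Add lysis buffer before the pellets thaw, and extract the cervical and lumbar samples from each litter together.
2. Treat with DNase, then check RNA concentration and integrity.
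3. Reverse-transcribe equal amounts of RNA, including controls without reverse transcriptase.
4. Confirm that each primer pair gives one product and amplifies with close to 100% efficiency.
5. Run the targets and at least two reference genes in triplicate, with no-template controls. Check that the references are stable between cord levels.
6. Calculate ΔCt as the target Ct minus the mean reference Ct. Within each litter, subtract cervical ΔCt from lumbar ΔCt to obtain ΔΔCt.
7. Test the five paired differences against zero, allowing for the number of targets. Report the lumbar-to-cervical ratio as 2^(−mean ΔΔCt), with its confidence interval.

Selective culture would offer no useful gain in purity, and a week in growth factor could alter the very receptors being measured. The results should be described as coming from freshly isolated cells, with the staining counts alongside. If the work extends to another age, region or species, the neuronal fraction must be measured again.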